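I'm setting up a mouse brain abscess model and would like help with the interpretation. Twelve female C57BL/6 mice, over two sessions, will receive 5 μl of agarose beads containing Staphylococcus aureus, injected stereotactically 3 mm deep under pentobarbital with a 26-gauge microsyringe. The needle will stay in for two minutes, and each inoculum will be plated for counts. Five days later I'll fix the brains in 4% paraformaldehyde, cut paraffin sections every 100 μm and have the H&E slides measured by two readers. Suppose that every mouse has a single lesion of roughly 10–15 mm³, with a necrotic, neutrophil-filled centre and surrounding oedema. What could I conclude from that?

Starting at the syringe, your plate counts show that viable bacteria were in the inoculum, although some beads may stay behind or reflux along the track. The two-minute wait limits reflux, and substantial loss or ventricular delivery would tend to give missing lesions, ventriculitis or meningitis. A single similar lesion in all twelve mice suggests that delivery was adequate in both sessions.

The needle and agarose also act on the brain, and you have no sterile-bead group, so it is fair to ask whether they could produce the lesion. A 26-gauge track 3 mm long occupies only about 0.5 mm³. The injection adds 5 mm³, but its free fluid is absorbed, leaving the beads. By day five, sterile injury and agarose should give a limited reaction dominated by macrophages and glia. To mislead you, they would have to produce a large, necrotic, neutrophil-filled mass in every mouse, which is very unlikely. They may contribute some volume, and a few sterile-bead mice would quantify that, but they don't explain the suppuration.

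From brain to slide, fixation and paraffin processing shrink the tissue, and some pus may fall out of sections. Your figure is therefore a processed-tissue volume that probably understates the size in life, though you can still trace the lesion's boundary. A lesion this size is about 3 mm across, so sampling every 100 μm gives roughly thirty sections, which is ample. Just specify whether the outline includes oedema.

You could conclude that the procedure reproducibly produces a focal, acute S. aureus brain abscess at day five in female C57BL/6 mice, measuring roughly 10–15 mm³ histologically. That is a sound baseline for your model. Viable bacterial burden at day five and later encapsulation would need their own measurements.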